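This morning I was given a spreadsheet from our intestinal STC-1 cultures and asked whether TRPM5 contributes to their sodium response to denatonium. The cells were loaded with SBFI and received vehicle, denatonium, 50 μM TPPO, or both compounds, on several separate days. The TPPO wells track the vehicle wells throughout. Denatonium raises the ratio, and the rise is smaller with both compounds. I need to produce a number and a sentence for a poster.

A blocker misleads when it moves the readout on its own. That happens in HGT-1 cells, where 500 μM TPPO raises SBFI about as much as caffeine and knockdown has to settle the question. Here TPPO alone follows vehicle, so there is no such shift to untangle, and I can read the inhibition normally. For each day I will calculate 1 − (both − TPPO)/(denatonium − vehicle), then report the mean and its confidence interval. If the reduction holds across days, the poster will say that the response is TPPO-sensitive, supporting a TRPM5 contribution.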